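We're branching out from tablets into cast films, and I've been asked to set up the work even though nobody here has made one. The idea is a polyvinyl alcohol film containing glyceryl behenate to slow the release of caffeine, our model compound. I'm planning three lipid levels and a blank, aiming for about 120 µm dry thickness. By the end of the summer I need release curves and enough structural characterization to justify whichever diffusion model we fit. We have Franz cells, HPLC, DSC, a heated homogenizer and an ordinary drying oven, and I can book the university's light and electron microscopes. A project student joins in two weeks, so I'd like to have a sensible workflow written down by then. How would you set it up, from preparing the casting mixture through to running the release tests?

I'd use hot emulsification and casting, and have the student master blank films first.

1. Dissolve PVA at 10% w/w at 90 to 95 °C. Choose a fully hydrolyzed grade, since partially hydrolyzed films may dissolve during testing.
2. Add caffeine at 5% and glycerol at 15% of polymer weight.
3. Add molten lipid at 0, 5, 10 and 20% of polymer weight, with polysorbate 80 at 1% of polymer weight throughout. Homogenize at 85 °C and 10,000 rpm for five minutes, preheating the head, then degas warm.
4. Cast about 15 mg of solids per cm² in level trays and dry at 40 °C. Make three independent batches each, plus imaging-only films with Sudan III added to the lipid before emulsifying.
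5. Condition for 48 hours at about 50% humidity, then measure thickness and caffeine content.
6. Use DSC for crystallinity, polarized microscopy for caffeine crystals, and SEM of freeze-fractured sections and both faces for morphology. Your lipid may stay dispersed, but fracture SEM mainly shows relief and can miss layers. Before choosing a model, compare stained cross-sections with the blank by light microscopy at about 200×, looking for dyed bands at either face.
7. Run six Franz cells per formulation in pH 7.4 buffer at 37 °C (32 °C for skin), keeping film orientation constant. Sample at 5, 10, 15, 30 and 60 minutes, then hourly to a plateau. Include a caffeine solution control to check support membrane resistance.

Measure swelling too. Evenly dispersed lipid and rapid or slight swelling support a Fickian slab model, while a lipid skin calls for two layers, or three if both faces have one. Pilot the blank and highest loading early. If both release too quickly, try freeze-thaw cycling before drying.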